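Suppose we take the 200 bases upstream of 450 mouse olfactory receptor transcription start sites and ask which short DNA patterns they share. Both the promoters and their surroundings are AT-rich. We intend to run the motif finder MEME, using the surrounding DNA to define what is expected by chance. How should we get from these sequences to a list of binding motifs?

Promoters are binding sites embedded in other DNA, and each site scores log[P(site given motif)/P(site given background)]. An AT-rich background raises the denominator for AT-rich sites. That is probably why MEME misses these promoters' real homeodomain motif with a local background, yet finds homeodomain-like motifs with a genome-wide promoter background.

So search under both, mask the dominant motif and search again, and scan directly for missing known motifs. Since lowering the denominator could also reward meaningless words, accept an extra motif only if it outscores searches on dinucleotide-preserving shuffles and is confirmed by conservation or held-out promoters.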